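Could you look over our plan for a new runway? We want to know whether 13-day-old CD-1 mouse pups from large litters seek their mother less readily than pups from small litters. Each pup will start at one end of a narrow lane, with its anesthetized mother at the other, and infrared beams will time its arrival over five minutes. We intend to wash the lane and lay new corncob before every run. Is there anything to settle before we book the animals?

Settle the floor first, and add an overhead camera. At the bench, most 13-day-old C57BL/6J pups freeze on entirely clean corncob instead of approaching their anesthetized mother. That experience comes from five-minute cage tests at about 600 lux with urethane anesthesia, so your strain and runway need checking. An unbroken arrival beam cannot distinguish a frozen pup from one that is moving but not approaching.

The workable remedy in a standard cage is 30 cc of the litter's own soiled bedding mixed with 100 cc of clean corncob, although its advantage rests on experience and not on a side-by-side demonstration.

In one session, randomly assign control littermates from several litters to clean corncob or that mixture, spread evenly along the lane. Have the mother present, keep her and the waiting pups warm, and clean, dry and refill the lane between pups. Score immobility and approach separately for five minutes.

Should pups freeze on both floors, revisit the bedding before extending the runs. Otherwise, adopt the mixture if it reduces freezing, and keep your clean lane if they approach well on both.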